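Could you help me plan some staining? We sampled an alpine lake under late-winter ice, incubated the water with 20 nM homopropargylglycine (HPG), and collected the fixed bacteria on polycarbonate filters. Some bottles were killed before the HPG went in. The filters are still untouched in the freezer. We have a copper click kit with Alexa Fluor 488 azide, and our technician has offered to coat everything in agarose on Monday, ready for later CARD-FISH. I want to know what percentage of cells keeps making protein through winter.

Postpone the coating and order picolyl azide. Your cells will probably be faint. Agarose applied before clicking roughly doubles background, and ordinary azide can miss about half the cells found with the copper-chelating picolyl form. Extra copper or dye will not compensate.

1. Incubate bare wedges, including killed controls, in 300 µl of fresh click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, in darkness at room temperature.
2. Wash three times in 20 ml of ultrapure water and dry for 10 minutes at 37 °C.
3. Now embed the CARD-FISH wedges in 0.1% low-melting agarose, permeabilise and hybridise.
4. Dry each wedge face down on a slide thinly coated with 3% gelatine, then peel it away. Glass gives about a third of the membrane's background.
5. Image at least 800 DAPI-stained cells per replicate at one long, unsaturated exposure. Score coincident HPG signals above a threshold that leaves under 2% of killed cells positive.

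The supporting evidence is limited and marine, so check cell and signal retention through the whole sequence on spare lake wedges first.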